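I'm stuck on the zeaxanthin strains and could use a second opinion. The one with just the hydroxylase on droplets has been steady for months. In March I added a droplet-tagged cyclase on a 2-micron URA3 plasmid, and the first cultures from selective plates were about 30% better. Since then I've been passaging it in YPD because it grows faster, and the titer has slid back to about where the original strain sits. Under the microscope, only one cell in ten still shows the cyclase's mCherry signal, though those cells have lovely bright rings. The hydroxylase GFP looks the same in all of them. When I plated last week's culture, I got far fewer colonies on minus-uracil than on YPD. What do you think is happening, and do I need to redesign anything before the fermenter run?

You're losing the plasmid. YPD doesn't select for URA3, so cells that drop a 2-micron vector survive and usually outgrow the rest. That explains the low count on minus-uracil, the one-in-ten mCherry signal and the return to the original titer. The bright rings show that the cyclase fusion still expresses and targets properly, so it needs no redesign, but I would integrate it before the fermenter run.

1. Go back to the March glycerol stock, or retransform if there isn't one, and streak on minus-uracil. Pick red-fluorescent colonies, confirm the 30% gain against the original strain in the same medium, and freeze stocks now.

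2. Integrate the same cassette at a well-characterized neutral site, allowing two to three weeks. If it shares a promoter, terminator or anchor sequence with the hydroxylase, use long locus-specific homology arms and verify both junctions and the hydroxylase locus by PCR.

3. Screen six to eight clones for titer. One copy may give less cyclase than the multicopy plasmid, so use a stronger promoter or a second copy at another site if the gain shrinks. Watch lycopene and beta-carotene as well, since accumulating lycopene means you need more cyclase, while beta-carotene points to the hydroxylase.

4. Passage the best clone in YPD for 30 to 50 generations, then recheck fluorescence and titer before committing to the run.

If the fermenter date is too close, use the plasmid strain with uracil-free medium throughout the seed train, batch and feed. Adding 0.5 to 2% casamino acids to yeast nitrogen base recovers much of the growth rate while keeping URA3 selection, though you'll need to supply tryptophan and adenine if the host requires them. Keep yeast extract out of the feed, because it supplies uracil.

Either way, score the mCherry-positive fraction at inoculation and harvest. With the plasmid, some dark cells are normal even under selection, but I'd restart a seed culture that was much below 70% positive.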